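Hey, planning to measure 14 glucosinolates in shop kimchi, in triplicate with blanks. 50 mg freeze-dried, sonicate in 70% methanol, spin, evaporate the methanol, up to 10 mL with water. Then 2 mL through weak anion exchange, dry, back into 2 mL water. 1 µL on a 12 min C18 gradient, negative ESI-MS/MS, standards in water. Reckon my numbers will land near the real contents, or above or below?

Let's start at the detector, which counts ions of a chosen parent and fragment mass at a given retention time. Standards in water work if a glucosinolate gives as many ions from our extract as from water. Kimchi brings salt, lactate, sugars and phenolics that could change that yield, so we should work out how much reaches the spray.

We have 50 mg in 10 mL, and the cartridge step is 2 mL in and 2 mL back, so our 1 µL represents just 5 µg of dry kimchi before any clean-up. The cartridge removes most sugars, cations and neutral compounds, and leftover salt runs near the solvent front. To shift a result by tens of percent, we'd need a substantial surviving component directly under that peak. At this load that is unlikely, though early peaks such as glucoraphanin are the most exposed. Spiking one finished extract would put a number on it.

Could something else give the same signal? Suppose fermentation had destroyed every glucosinolate. Other sulfates can give the m/z 97 fragment, but they would also need the right parent mass and retention time, so we'd expect essentially empty windows. A low reading in a sour kimchi is therefore believable.

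Could we lose material on the way? Glucosinolates dissolve well in 70% methanol, which also restrains whatever myrosinase has survived fermentation. Their permanently charged sulfate holds them on the exchanger until a basic eluent neutralizes the sorbent. With that usual elution, losses should be modest.

So we should land near the real contents, as a rough estimate within 10 to 20% for compounds comfortably above the quantification limit, and perhaps slightly low from handling. Standards in water are reasonable for such a dilute, cleaned extract. Some of the 14 may simply be too scarce to quantify.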